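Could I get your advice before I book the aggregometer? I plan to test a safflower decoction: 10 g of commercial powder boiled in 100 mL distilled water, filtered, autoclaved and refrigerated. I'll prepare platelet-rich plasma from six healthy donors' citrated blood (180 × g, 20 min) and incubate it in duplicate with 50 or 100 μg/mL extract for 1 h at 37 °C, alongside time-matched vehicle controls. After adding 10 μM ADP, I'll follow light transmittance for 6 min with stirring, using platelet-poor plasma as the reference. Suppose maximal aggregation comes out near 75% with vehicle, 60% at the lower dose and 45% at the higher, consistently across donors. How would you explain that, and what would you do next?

I'd read that as concentration-dependent inhibition of ADP-induced aggregation by water-soluble, heat-stable material in the safflower, about 20% and 40% relative to vehicle. Go ahead and book the aggregometer.

Platelets lose some responsiveness over an hour at 37 °C, but your time-matched controls share that, and 75% is a healthy response. I did wonder about endotoxin, since plant powders carry some and autoclaving won't reliably destroy it. But even if it made up a generous 0.01% of the extract, your top dose would deliver only about 10 ng/mL. At that level it has little direct effect on aggregation in plasma, and any priming would push the response upwards. It isn't a credible explanation for a 30-point fall.

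As for mechanism, ADP acts through P2Y1 to start shape change and aggregation, and through P2Y12 to sustain it. I'd look at the traces first, because preserved shape change followed by early disaggregation would point towards the P2Y12 pathway or raised cyclic nucleotides.

Next I'd widen the concentration range to estimate an IC50, then try collagen and a thrombin receptor peptide to see whether inhibition favours ADP. VASP phosphorylation would probe P2Y12 and cyclic nucleotide signalling, while PAC-1 binding and P-selectin would tell you whether integrin activation and secretion fall too. After that, I'd fractionate the decoction, with hydroxysafflor yellow A as a sensible first candidate to track.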